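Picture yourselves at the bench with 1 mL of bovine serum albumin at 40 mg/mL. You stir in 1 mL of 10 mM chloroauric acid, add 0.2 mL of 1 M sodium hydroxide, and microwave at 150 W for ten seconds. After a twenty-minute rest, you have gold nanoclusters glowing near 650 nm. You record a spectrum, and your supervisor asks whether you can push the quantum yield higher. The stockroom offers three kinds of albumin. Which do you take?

Ask two questions of each label. First, how pure is it? That makes the biggest difference, and you want 98% or better. Second, has it been defatted? If you plan to use it as it comes, take the one that has not.

Many of you would have picked the defatted protein because it unfolds more readily. But hot alkali unfolds both kinds to much the same extent, so you gain little, and you give up fatty acids that make the clusters somewhat brighter. Perhaps they stiffen the gold's surroundings or make them less polar. That remains unproven.

You can do better still by loading pure, defatted albumin with six palmitic acid molecules apiece. For your tube, pipette in 62 microlitres of a 15 mg/mL solution in ethanol. Expect the yield to climb by about a quarter of its starting value. You can even do this right after the clusters have formed.

Don't assume that more is better, or that ordinary albumin benefits too, because neither is established. Check your own lot with zero, one, two and six equivalents, holding ethanol and sample age constant.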